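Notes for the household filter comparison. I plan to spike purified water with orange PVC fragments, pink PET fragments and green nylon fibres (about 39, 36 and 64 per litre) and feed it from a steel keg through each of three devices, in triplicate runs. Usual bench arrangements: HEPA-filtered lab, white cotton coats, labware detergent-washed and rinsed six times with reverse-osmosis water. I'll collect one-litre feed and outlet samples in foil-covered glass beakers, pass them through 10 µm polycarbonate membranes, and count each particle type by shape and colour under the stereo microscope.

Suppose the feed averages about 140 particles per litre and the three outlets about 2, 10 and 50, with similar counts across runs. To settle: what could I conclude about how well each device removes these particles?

The devices remove about 99%, 93% and 64% of this particle mixture under the conditions tested, and I can rank them in that order. Each figure is one minus the outlet count divided by the feed count, using 2, 10 and 50 against 140.

The gaps are much larger than counting noise. Three one-litre runs give totals of about 6, 30 and 150 outlet particles, against about 420 in each device's feed. That puts the counting standard errors at roughly 0.6, 1.4 and 3.4 percentage points, and the agreement between runs supports the ranking. The best device's figure rests on only a few particles, so I'll round it to the nearest percent.

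Could stray plastic from the lab account for a count as low as 2 per litre? It would have to look like orange or pink fragments or green fibres to be scored at all. White cotton lint doesn't, and with filtered air, rinsed glassware and covered beakers, matching particles should be very rare. Even one per litre would shift a removal figure by less than one point. Feed and outlet samples also go through the same membranes and counting, so proportional handling losses largely cancel.

I'll report each device's mean removal and range across runs, along with separate values for PVC, PET and nylon against their own feed counts. The first device removes nearly all these particles, the second removes most, and the third lets about a third through.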